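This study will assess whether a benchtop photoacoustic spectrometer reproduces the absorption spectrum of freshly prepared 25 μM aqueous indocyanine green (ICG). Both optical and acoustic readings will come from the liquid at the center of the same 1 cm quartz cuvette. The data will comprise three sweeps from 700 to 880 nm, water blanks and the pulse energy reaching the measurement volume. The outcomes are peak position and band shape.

We will divide amplitudes by pulse energy, subtract the similarly corrected blank, average the sweeps and compare peak-normalized acoustic and optical spectra. This standard analysis is appropriate here. In narrow PTFE tubing, ICG adsorbs and apparently aggregates, giving a ring, more even bands and a redshift of around 20 nm, so cross-section checks and sulfate standards become necessary. Our readings share the same bulk liquid and involve no PTFE. We will therefore omit those controls and investigate reproducible disagreement as measurement error.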